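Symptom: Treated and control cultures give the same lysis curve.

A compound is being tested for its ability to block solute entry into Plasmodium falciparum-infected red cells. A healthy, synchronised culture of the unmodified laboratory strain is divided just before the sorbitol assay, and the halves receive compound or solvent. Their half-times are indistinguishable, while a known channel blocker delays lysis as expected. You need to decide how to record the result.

The usual approach divides treated activity by control activity, which hides any defect the two share. That matters in engineered lines, such as TetR-DOZI clones, which can grow well on aTc while already transporting less than their parent. Your control is itself the unmodified strain, so no engineered defect exists to cancel. Go ahead and calculate the fraction of permeability remaining as control half-time divided by treated half-time, with a confidence interval from independent repeats. Record that the compound caused no detectable inhibition at this concentration and exposure time.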